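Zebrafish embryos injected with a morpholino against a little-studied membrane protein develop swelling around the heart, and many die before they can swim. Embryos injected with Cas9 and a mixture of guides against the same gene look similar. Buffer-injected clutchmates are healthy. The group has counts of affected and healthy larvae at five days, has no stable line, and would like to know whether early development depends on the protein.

Raise germline nulls and score them before calling the gene essential. The reason follows from how a sick larva arises. Each injection reduces the target and may also do other damage. Swelling and death are common endpoints of such damage, so two reagents with unrelated side effects can produce matching larvae. Each step below separates these contributions.

1. Side effects tend to grow with dose. Run a dose series alongside reagents against dispensable genes, and distrust defects that appear only at the top dose or recur across targets. Healthy controls do not clear your own sequences.

2. Inherited alleles remove the gene without an injection. Outcross founders and sequence two independent frameshifting deletions of essential coding sequence. Check whether cutting could disturb an overlapping gene.

3. Cross the carriers and score trans-heterozygotes at the same age and temperature. Collect dying embryos for genotyping, and compare counts with the expected quarter and with control crosses. If nulls share the defect, claim a requirement, ideally with rescue. If they look normal, examine null offspring of null mothers, since maternal product can hide a need.

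4. Healthy nulls either compensate or never needed the gene for this trait. Inject each reagent into null and wild-type embryos, keeping control-injected clutchmates for both. Compensation predicts protection, while harm without a functional target indicates an artifact of that reagent.

5. Start with equal numbers per group. Let a and b be healthy treated and control nulls, and c and d their wild-type counterparts. Calculate OR = (a/b)/(c/d), with approximate 95% limits of exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. An interval above one suggests protection, and a wide interval spanning one leaves protection unresolved.

Until nulls or a convincing rescue exist, report that the reagents caused the defect and that a requirement is unconfirmed. How often such agreement misleads is uncertain, and normal-looking nulls may still have subtle defects.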